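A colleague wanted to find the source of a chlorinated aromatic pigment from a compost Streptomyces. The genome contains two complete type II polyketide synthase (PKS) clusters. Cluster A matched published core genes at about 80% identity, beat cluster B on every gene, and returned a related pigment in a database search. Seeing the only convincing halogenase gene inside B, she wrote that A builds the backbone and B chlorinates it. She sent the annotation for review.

The first hypothesis should be that B makes the whole pigment, since it has both the halogenase and its own minimal PKS. Moderate core similarity mostly reflects ancestry, so the real producer can lose on every gene and lack a hit to a related compound. Bring in A only if B lacks a required function or experiments demand it. Results across laboratories are mixed, and this reasoning may not hold here. Check it by deleting B's ketosynthase, looking for loss of both pigment and unchlorinated backbone, and complementing the mutant.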